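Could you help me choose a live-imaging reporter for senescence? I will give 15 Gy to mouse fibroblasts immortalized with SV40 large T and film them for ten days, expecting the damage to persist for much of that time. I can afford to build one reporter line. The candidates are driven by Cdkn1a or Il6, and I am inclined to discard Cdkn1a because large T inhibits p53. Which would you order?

Cdkn1a is among the most strongly induced genes when large T mouse fibroblasts lose TRF2. Whether p53 itself or another stress pathway is responsible, a transcriptional reporter only needs the gene to respond. Your irradiation may well induce it too, so pilot before ordering.

Confirm that damage is present, then measure Cdkn1a, Mdm2 and Gdf15 by triplicate qPCR against unirradiated cells. If they rise together, build the Cdkn1a reporter and validate it against lasting arrest. If they stay flat, test Il6 for this line and use primary fibroblasts for imaging the p53 response.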